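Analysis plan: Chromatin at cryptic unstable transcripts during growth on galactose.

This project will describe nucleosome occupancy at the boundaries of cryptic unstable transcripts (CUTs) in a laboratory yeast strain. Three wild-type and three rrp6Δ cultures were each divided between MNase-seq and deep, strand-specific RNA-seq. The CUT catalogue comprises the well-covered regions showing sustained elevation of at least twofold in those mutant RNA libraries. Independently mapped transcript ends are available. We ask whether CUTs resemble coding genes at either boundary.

We will average over the complete catalogue. Entries need retesting when a list comes from less sensitive measurements or different conditions, since members lacking the defining response can contribute features that the rest do not have. Here, every entry was chosen for its response to Rrp6 loss in the cultures that supplied the chromatin. No further membership test is needed.

The analysis will proceed as follows.

1. We will align the MNase-seq reads, calculate occupancy at each base and normalise each library for sequencing depth. After checking that replicates agree, we will average them within each genotype. The wild-type track will provide the primary result.

2. We will extract unscaled 500 bp windows centred on every CUT start and end, oriented in the direction of transcription. Leaving them unscaled preserves the physical spacing of nucleosomes.

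3. We will calculate mean occupancy at each position across all CUTs, giving one curve for each boundary. Curves from individual replicates will show the variation between cultures.

4. We will process protein-coding genes and stable noncoding transcripts identically and display them on the same axes. The comparison will cover the position, width and depth of any depleted region.

5. Where CUTs show depletion, we will examine whether it coincides with the promoter or end of a neighbouring gene. We will also consider whether the preference of MNase for AT-rich DNA could account for it.

6. We will compare our boundaries with the independently mapped ends and redraw the profiles on those sites where they exist. This matters particularly at the 3′ end, where variable termination can smear a real dip.

The report will present the whole-catalogue curves as the CUT profile for this strain on galactose. A flat terminal curve will be described as lacking a well-defined 3′ depleted region. We will draw no conclusions about mechanism from these averages.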